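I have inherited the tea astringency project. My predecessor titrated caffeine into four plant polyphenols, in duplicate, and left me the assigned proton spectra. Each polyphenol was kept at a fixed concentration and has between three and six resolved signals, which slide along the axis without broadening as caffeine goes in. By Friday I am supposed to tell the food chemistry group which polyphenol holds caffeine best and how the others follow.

I could follow one convenient peak per compound, but these compounds have no equivalent peak, and two protons on one molecule can give constants far enough apart to swap the order. Averaging would let a barely moving signal drag the answer around. I want a shared Kd for each polyphenol, because that fit leans on the large, reliable shifts. I need to see whether the data allow it.

1. I will track all resolved, nonexchanging protons and note which rings have none.

2. I will fit each alone to δ = δ₀ + Δδmax·L/(Kd + L), where L is caffeine in excess. If Kd is near the polyphenol concentration P, the fraction becomes [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.

3. I will inspect every curve for saturation. A straight line gives me only Δδmax/Kd, which I cannot rank. An early plateau or an odd proton sends me to check pH, metal contamination and reference drift.

4. To find unstable fits, I will refit several hundred times from varied starting values, omitting a random point each time. That scatter is too optimistic for error bars, so my intervals will come from a bootstrap.

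5. The main decision comes next. If the protons agree, or the strays have small or almost linear shifts, I will fit one Kd to them jointly and plot the individual values beside it. If large, saturating shifts conflict, each proton gets its own apparent Kd. My warning signs are intervals on log Kd differences that exclude zero, or patterned residuals in those curves under the joint fit.

6. I will rank about 10,000 bootstrap draws and count how often each compound takes each place.

7. I will rerank without each proton in turn. Any order that flips gets labeled probe-dependent, with the responsible proton named.

I have no validation of pooling for these mixtures, so I will plot log Kd against each proton's largest shift change to see whether the big, saturating movers agree. Before the group builds on the winner, I will ask for a second technique.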